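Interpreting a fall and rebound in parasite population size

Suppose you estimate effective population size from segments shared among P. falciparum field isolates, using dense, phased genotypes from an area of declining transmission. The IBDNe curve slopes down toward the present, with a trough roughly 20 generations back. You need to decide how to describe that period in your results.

Such troughs often appear even with a smooth history and accurate calls. In simulations of decline, immediate relatives cause part of the trough, and deleting their segments greatly reduces it. Moving the cutoff from 2 to 4 cM retains those long segments and worsens older estimates.

Findings vary among laboratories, so test your setup. Simulate a smooth history with your sampling, markers and recombination rate, keeping the genealogies. Delete true segments younger than 1.5 generations and any calls overlapping them in the same pair. Run IBDNe on true and called segments, with and without deletion.

- If deletion shrinks the trough, relatives may contribute to yours. Field segments lack known ages, so try pruning isolates more strictly than at half-genome sharing. The benefit is unestablished, so judge thresholds against the simulated history.
- If only called segments retain it, suspect calling errors and prefer hmmIBD.
- If true segments retain it, suspect the estimator or sampling.

Describe the overall decline and flag the trough as possibly artificial. Even if it survives filtering, claim no bottleneck without independent evidence.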